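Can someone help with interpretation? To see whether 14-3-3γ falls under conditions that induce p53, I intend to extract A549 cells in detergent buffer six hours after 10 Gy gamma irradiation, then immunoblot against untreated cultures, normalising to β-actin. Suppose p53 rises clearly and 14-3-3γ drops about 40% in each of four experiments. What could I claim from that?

Let's first check that the system does what we want. A549 cells have wild-type p53, and six hours after 10 Gy is a sensible time to see it accumulate. The clear rise confirms that we have the intended conditions.

Could 14-3-3γ have moved into material that our detergent leaves behind? It binds phosphorylated partners, and DNA damage changes those partners, so some redistribution is possible. But it is an abundant, largely soluble protein, and we would need about two fifths of the extractable pool to become insoluble. Recruitment to damage sites is unlikely to take up that much. Lysing one set directly in SDS would confirm this, but we have no particular reason to expect a different result.

Could the denominator mislead us? For actin alone to produce a 40% fall in the ratio, it would have to rise by about two thirds relative to the other protein loaded. That is implausible in six hours. A549 cells mainly arrest after irradiation, with little death this early, so selective cell loss is also a poor explanation.

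Then we ask whether p53 is responsible. Irradiation also activates ATM, checkpoint kinases and other stress responses, any of which could alter 14-3-3γ independently. Our comparison cannot separate these routes, but that doesn't affect the question you posed, which is whether the protein falls under conditions that induce p53.

So we can claim that 14-3-3γ protein falls by about 40%, relative to β-actin, in A549 cells six hours after 10 Gy, accompanying p53 induction. That is consistent with negative regulation by p53, though it establishes neither p53 dependence nor whether synthesis or degradation changed. To say that p53 causes the fall, we would repeat the experiment after p53 knockdown or knockout in the same cells and show that the drop is lost.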